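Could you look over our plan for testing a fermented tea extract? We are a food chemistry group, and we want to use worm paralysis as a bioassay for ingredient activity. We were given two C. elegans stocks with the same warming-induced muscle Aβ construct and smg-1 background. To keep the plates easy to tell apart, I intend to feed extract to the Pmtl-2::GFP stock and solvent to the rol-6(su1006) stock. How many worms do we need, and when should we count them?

Worms marked with rol-6 generally become paralyzed later in this assay than worms marked with intestinal GFP, even when their Aβ construct is identical. Your solvent group would begin with an advantage, so a useful extract could seem inactive or harmful. Larger numbers would not remove that bias.

The essential change is to split a single stock between extract and solvent, and identify the plates with coded labels.

Grow synchronized animals at 16°C and transfer them to 25°C at the third larval stage. Pilot the timing first, counting every two hours from about hour 12 for the GFP stock. Rollers may allow a start as late as hour 18. Use three populations per treatment, with more than 100 animals altogether, on at least three occasions.

For each occasion, find when half the worms are paralyzed and subtract the solvent time from the extract time. Your second stock can provide confirmation, with its own extract and solvent plates. The marker evidence comes from one laboratory, but comparing the two solvent groups will reveal how far your stocks differ.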